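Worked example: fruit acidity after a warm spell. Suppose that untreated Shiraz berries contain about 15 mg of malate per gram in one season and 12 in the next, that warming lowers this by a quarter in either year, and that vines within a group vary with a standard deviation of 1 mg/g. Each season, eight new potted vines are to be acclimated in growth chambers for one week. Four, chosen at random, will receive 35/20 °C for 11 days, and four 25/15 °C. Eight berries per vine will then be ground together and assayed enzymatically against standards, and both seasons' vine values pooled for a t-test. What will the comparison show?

I'll start with the expected means. Warming takes 15 mg/g to 11.25 in the first season and 12 to 9 in the second. Pooled, that is 13.5 against 10.125, a difference of about 3.4 mg/g, with eight vines per treatment.

My first concern is whether the seasonal difference cancels. It does in the comparison of means, because each season contributes four vines to each treatment. It remains in the scatter, though, since a simple t-test counts it as noise. Season adds about 2.6 to the control variance and 1.4 to the warmed variance, on top of the vine variance of 1. The pooled standard deviation becomes about 1.7 mg/g and the standard error of the difference about 0.87. That error would need to reach roughly 1.6 to put the expected difference at the edge of significance, so there is ample room.

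I also wonder whether the chambers differ in something besides temperature. With matched light and watering, an incidental difference rivalling a 25% malate loss seems unlikely, and swapping chamber assignments between seasons would guard against it. Both groups are measured against the same standards, so a shared proportional calibration error would leave the percentage and the test unchanged.

I expect the comparison to show clearly lower malate in warmed vines, by about 3.4 mg/g or 25%, with t around 3.9 on 14 degrees of freedom and p roughly 0.002. Including season as a block would sharpen the estimate, but the planned pooled test should reach the right conclusion.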